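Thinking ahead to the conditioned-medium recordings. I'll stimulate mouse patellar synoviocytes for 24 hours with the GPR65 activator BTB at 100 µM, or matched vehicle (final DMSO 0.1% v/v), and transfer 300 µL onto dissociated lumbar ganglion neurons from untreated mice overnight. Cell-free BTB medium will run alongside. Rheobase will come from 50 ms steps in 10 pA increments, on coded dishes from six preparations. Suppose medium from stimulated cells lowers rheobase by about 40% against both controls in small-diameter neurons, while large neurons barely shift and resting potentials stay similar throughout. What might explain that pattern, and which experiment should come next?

Let's line up what each dish receives. DMSO could affect secretion or act on the neurons, but the vehicle arm has the same 0.1% at both stages, so those effects should cancel. We would need a strong interaction with BTB to get a 40% shift, which is unlikely at that concentration.

BTB also carries over, but the cell-free arm shows that it isn't sufficient. That arm lacks cell metabolism, though, so could stimulated cells simply acidify the medium? Buffering and replacement with recording solution should keep that effect small, and we can easily check the pH at transfer.

Our likeliest explanation is that BTB makes synoviocytes release mediators that sensitize small, probably nociceptive neurons, which preferentially carry the relevant receptors or channels. Lower rheobase at an unchanged resting potential suggests more Nav1.7 or Nav1.8 current, or less voltage-gated potassium current near threshold. Next we should profile the media for cytokines, NGF and PGE2, then block the leading candidates during the transfer and see whether rheobase recovers, recording spike threshold and input resistance too. Vehicle-conditioned medium with BTB added after collection would confirm that altered secretion is required, while attributing the effect to GPR65 would take receptor-deficient synoviocytes.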